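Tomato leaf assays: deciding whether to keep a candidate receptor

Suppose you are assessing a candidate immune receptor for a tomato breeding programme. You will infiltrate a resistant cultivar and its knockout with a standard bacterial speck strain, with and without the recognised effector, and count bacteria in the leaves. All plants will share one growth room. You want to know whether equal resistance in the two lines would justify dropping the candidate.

Dropping it on that result could discard a gene whose loss is hidden only at your room's temperature. This happens with RPS4 in Arabidopsis Col-0, where the infiltrated knockout resists normally at 22°C but is fully susceptible at 24°C, while wild type resists at both. Results for that case differ between labs, and the shift isn't established for tomato receptors, so check your own material.

The first thing to try is your usual temperature alongside a warmer one at which the parent cultivar still resists. Grow and infect both lines at each, using both strains. Keep humidity and light alike, and repeat with the chambers reversed. Subtract the log count with the effector from the log count without it to obtain protection.

If the parent loses protection, cool down or troubleshoot. If the knockout keeps full protection throughout, the gene is either backed up at both temperatures or uninvolved. If the knockout loses more protection in the warmth, keep the candidate, measure its contribution there and report both conditions with the cultivar name.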